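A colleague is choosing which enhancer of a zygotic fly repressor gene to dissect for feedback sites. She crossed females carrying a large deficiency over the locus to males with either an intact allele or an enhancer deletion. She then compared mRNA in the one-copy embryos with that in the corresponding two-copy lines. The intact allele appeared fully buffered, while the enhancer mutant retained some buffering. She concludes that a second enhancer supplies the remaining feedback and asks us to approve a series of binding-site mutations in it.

The new constructs should wait until the residual buffering has been confirmed with a paternally supplied deficiency. All her one-copy embryos came from deficiency mothers, and none of her controls did. Losing a copy of many genes can change the egg and thereby raise even zygotic transcription. That could make a partly buffered allele look fully buffered and an unbuffered mutant look partly buffered. Her consistent cross direction helps in comparing the alleles, but the case for a second enhancer depends on the mutant's absolute ratio exceeding one half.

She should first inspect the deficiency for genes with maternal roles. Then, for each allele, she should cross deficiency males to females of the same genotype as the mothers of that allele's two-copy controls. These comparisons should decide the project. The original crosses should run beside them to show how much the parent matters.

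For each allele and direction, she should divide mean one-copy mRNA by mean two-copy mRNA to get R, and take 2R − 1 as the share of lost expression restored. Bootstrapping embryos will give intervals for the ratios and for the difference between directions. Close agreement would support her original reading. Otherwise, she should report both and use the paternal result.

If that mutant ratio stays clearly above 0.5, there is residual compensation to pursue. If it sits tightly around 0.5, the constructs would have nothing to explain.

She can check the assay with an allele that produces mRNA but no working protein, expecting about 0.5 if feedback is required, although passing would not exclude a maternal effect. Switching to sibling controls would suffice only if the egg affected both copy numbers proportionally.

This bias is documented for just one gene and deficiency, with the cause unidentified and a balancer contribution possible. Her stock may show a shift of either sign or none, so no published factor can replace the crosses.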